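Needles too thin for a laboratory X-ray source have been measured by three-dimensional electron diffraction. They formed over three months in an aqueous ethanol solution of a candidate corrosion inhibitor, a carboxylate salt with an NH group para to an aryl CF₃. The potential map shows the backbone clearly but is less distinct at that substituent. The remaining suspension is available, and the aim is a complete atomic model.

Diffraction averages over many unit cells. A rotating, tetrahedral CF₃ therefore gives three or more lobes, or a ring. Months in wet, basic solution may instead convert it to COOH, whose planar carbon gives two lobes about 123° apart. Restraints impose the assumed shape on either, so omit the terminal atoms and inspect the difference map before modelling disorder.

Because oxygen and fluorine scatter similarly, and this conversion is little documented, check liquor and washed needles by high-resolution negative electrospray. CF₃ weighs 68.9952 Da and COOH 44.9977 Da, so conversion subtracts about 23.998 Da.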